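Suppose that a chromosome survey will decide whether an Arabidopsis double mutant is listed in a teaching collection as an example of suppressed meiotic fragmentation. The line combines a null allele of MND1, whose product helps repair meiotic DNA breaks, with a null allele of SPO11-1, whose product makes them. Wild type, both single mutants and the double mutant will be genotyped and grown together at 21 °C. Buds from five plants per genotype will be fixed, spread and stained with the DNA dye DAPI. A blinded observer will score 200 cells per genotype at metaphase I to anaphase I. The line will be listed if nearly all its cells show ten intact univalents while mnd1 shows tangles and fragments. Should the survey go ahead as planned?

Fragmentation in mnd1 arises because meiotic breaks are made and then not properly repaired. Remove SPO11-1 and those breaks should never form, leaving nothing to fragment and no crossovers to hold homologues together. Arabidopsis has five chromosome pairs, so ten intact univalents is the right expectation. You might wonder whether SPO11-2 could supply breaks instead, but the two proteins are both required and do not substitute for one another, so a null allele should be sufficient.

The double mutant will look just like spo11-1 alone, which means a plant that still carried a working MND1 copy could pass for a success. Your genotyping settles that, and the mnd1 single mutant, grown alongside at the same temperature, shows that fragmentation does occur under your conditions. Low fertility means the plants come from segregating parents, but it does not stop them from making buds with meiotic cells to score.

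During spreading, chromosomes can overlap, and small fragments can be lost or too faint to see with DAPI. That might hide an occasional break, but it could hardly turn the extensive tangles of mnd1 into ten tidy bodies in cell after cell. Damage from the preparation itself would show in the wild type and spo11-1 controls, and blinding protects against generous scoring. Metaphase I to anaphase I is also when the chromosomes are condensed and fragments become apparent as they separate.

Finally, cells from the same plant are not fully independent, so your replication is nearer five plants than 200 cells. That would matter for a subtle shift, but you are looking for an almost all-or-nothing difference. If all five double mutants score better than all five mnd1 plants, the chance of that ordering arising by luck is one in 252.

Yes, go ahead as planned. I am confident that the controls and the listing criterion can support the claim of suppressed fragmentation, and I expect the line to qualify.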